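A tetracycline-controlled cassette is meant to keep a gene quiet until inducer arrives. I read that one which behaves well in E. coli can run almost fully on in Pseudomonas putida, possibly for lack of repressor. The uninduced culture then looks like the induced one, and is useless as a baseline.

What I take from this is that "off" describes an intention. Whatever activity survives the restraint gets counted in the control, unless somebody measures it.

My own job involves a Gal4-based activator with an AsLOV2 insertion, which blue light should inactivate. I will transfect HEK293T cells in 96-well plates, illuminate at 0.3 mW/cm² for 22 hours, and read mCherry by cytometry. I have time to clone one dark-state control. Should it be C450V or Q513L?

My mutation corresponds to the repressor, and my illuminated control to the uninduced culture. Any light response that escapes the mutation has 22 hours to show up in the reporter. The control would dim along with the parent, and I might write off real switching as light damage. The mechanisms differ, though, so there is no repressor for me to top up. I need to pick the right residue.

That choice rests on what is known about AsLOV2. C450V can retain about twentyfold switching overnight, against roughly 150-fold for wild type, perhaps because the flavin still signals without its cysteine. Q513L, which probably interrupts the onward relay, can remove the response.

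I'll clone Q513L. Since other labs report mixed results, I'll test it beside the parent and the activator without AsLOV2, lit and unlit, under my real exposure. After subtracting plain-cell autofluorescence, I need a dark/light ratio near one and brightness close to the unlit parent's.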